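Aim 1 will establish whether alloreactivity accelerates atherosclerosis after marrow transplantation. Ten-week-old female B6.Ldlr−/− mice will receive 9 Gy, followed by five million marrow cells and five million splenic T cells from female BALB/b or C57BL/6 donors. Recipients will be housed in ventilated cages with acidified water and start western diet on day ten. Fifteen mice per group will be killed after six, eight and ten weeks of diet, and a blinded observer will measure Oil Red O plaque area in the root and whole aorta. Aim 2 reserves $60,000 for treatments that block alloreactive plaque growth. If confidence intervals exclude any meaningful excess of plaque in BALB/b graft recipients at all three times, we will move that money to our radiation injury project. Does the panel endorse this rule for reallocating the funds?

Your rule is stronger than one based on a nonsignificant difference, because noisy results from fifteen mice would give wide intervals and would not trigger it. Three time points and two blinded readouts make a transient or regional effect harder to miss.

Precision helps only if the control represents what Aim 2 hopes to achieve. A perfect treatment would leave a mouse carrying BALB/b blood cells with its alloreactivity silenced. Your rule assumes that this mouse would have as much plaque as one carrying C57BL/6 blood cells. Yet the donors differ across the genome, BALB strains are comparatively resistant to atherosclerosis, and the graft supplies the macrophages that build lesions. The successfully treated mouse might therefore fall well below your syngeneic control. Equal plaque in your present groups, or even less with BALB/b grafts, could leave a substantial benefit for Aim 2 to find.

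Laboratories disagree about how much resistance marrow transfers, so we do not forecast that outcome, but your design cannot exclude it.

We therefore do not endorse the rule. Add fifteen recipients per harvest of BALB/b marrow alone, which provokes little graft-versus-host disease and approximates that treated mouse. Reallocate the $60,000 only if the intervals exclude a meaningful plaque increase from adding BALB/b T cells at every time. Include a matching C57BL/6 marrow-only group, so that you can check the donor effect yourselves and see whether any T cell effect requires a mismatch.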